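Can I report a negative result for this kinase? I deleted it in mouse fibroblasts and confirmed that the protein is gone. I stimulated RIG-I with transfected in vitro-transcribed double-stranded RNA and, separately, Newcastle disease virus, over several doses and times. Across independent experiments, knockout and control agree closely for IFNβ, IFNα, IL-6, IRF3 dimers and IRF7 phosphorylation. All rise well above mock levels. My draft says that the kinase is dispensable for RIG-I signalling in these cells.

The usual approach is to see equal interferon and call the protein dispensable, and its flaw appears when the only stimulus is wild-type Sendai virus. That virus can induce normal interferon in cells missing a partial contributor. Its C and V antagonists may be responsible, although the mechanism is unsettled. Interferon alone can also conceal a failure of NF-κB.

Your conclusion, however, does not rest on Sendai at all. Transfected RNA brings no viral proteins into the cell, and a separate RIG-I stimulus gives you the same answer. Your measurements also cover NF-κB output through IL-6, along with both IRF3 and IRF7, so the ordinary reading holds.

Go ahead with your sentence. Show the dose responses and time courses with their mock controls, give the knockout-to-control ratios with confidence intervals, and include the evidence that the protein is absent. Keep the words "in these cells", since other cell types may differ, and mention that a related kinase could be compensating. You do not need to obtain Sendai mutants to support that claim.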